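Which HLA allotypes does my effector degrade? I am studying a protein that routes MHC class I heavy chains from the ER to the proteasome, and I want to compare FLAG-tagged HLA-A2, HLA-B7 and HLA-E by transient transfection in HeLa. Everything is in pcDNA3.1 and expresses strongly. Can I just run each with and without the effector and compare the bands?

Most people drive both genes from CMV, as your vector does, and that can badly underestimate degradation. Heavy chains can bind an abundant effector yet stay largely stable, probably because they outnumber what the endogenous ER degradation machinery can process.

Reclone the heavy chains under the weaker SFFV U3 promoter and leave the effector alone. Start with 50 to 500 ng of heavy-chain plasmid per six-well dish well, at constant total DNA. Include an unrelated FLAG protein in the same vector, and score each allotype as its plus-effector/minus-effector ratio divided by that protein's ratio. Reduce expression until this score plateaus, keeping the lowest dose you can measure well.

Tune the effector afterwards, since too much can destroy normally resistant allotypes. Include a known sensitive heavy chain, and confirm losses with a chase, because surface staining may miss them.

The evidence is qualitative and limited to one effector with this substrate family, so let your titration decide. If the CMV constructs already sit on the plateau, they are fine. Either way, save them for co-immunoprecipitation.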